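A fibroblast in a newly infarcted mouse heart can contain the activation protein αSMA while its αSMA reporter shows nothing. Early on, most such cells are dark, probably because the reporter trails the protein, and a sorter files them as inactive.

My other reading concerns human neural progenitors grafted into mouse brain. Some lose their fluorescent tag on becoming neurons, so electrodes aimed at bright cells miss them, possibly understating how mature the graft is. In both cases, it takes an independent antibody stain to expose the missing members.

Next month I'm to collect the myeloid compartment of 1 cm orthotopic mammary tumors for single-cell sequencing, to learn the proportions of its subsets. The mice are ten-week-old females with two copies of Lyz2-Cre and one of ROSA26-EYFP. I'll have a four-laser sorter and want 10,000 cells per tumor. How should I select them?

The convenient choice would let one reporter stand for a diverse population. If it covers subtypes unevenly, the poorly covered ones shrink in the data. EYFP-negative myeloid cells would be lost just as the dark neurons are, and I might declare an abundant subset rare.

The analogy can't tell me which subset. That is a fact about this system: in mammary tumors, even homozygous Lyz2-Cre can mark only about 20% of neutrophils, far below healthy blood, and half of monocytes, macrophages and CD11b+ dendritic cells. Neutrophils would lose most. I can't blame lag or silencing, since the cause is unknown, and other groups report mixed results.

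I'll sort live CD45+ cells bearing CD11b or CD11c, regardless of EYFP. To see whether our colony has the gap, I'll also record EYFP within each antibody-defined subset, with a Cre-negative tumor-bearing mouse setting the boundary.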